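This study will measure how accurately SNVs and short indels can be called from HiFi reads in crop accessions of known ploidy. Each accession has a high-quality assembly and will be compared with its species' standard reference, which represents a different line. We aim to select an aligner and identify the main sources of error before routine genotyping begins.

**Rationale.** Scoring within confident regions does not control which reads arrive there. In divergent plants, reads lacking a one-to-one reference counterpart can create false calls in those regions, enough in maize to push SNV precision below half. Our central analysis will therefore test the effect of read origin.

**Truth.** We will run dipcall on each assembly with asm5, substituting asm20 where divergence resembles that of potato. Only one-to-one regions will be retained. Diploid variants will be validated against read k-mers using Merfin.

**Alignment.** The default will be minimap2 with pbmm2 parameters. Winnowmap2, the comparator, performs similarly in diploid humans but yields lower small-variant F1 in plants against minimap2-built truth. Whether that reflects misplaced reads or truth sets favoring minimap2 is unresolved.

**Calling and scoring.** GATK HaplotypeCaller will run at each accession's true ploidy. Calls must reach a quality by depth of 2, or 5 for single-base indels. RTG vcfeval will provide precision P, recall R and F1 = 2PR/(P+R), with SNVs and indels tabulated separately.

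**Origin test.**

1. We will simulate approximately 10-fold and 30-fold coverage from each assembly with PBSim3, using 12 kb mean templates and ten passes, followed by ccs.
2. Reads with more than half their bases originating in one-to-one regions will form the filtered set.
3. Filtered and unfiltered sets will be mapped to the whole genome with both aligners, called as above and scored on one chromosome.
4. Recovery of precision will be the endpoint. Filtered recall is expected to remain below typical diploid values.

**Decisions.** Where precision recovers, we will attribute the loss to mismapping, try stricter masks or a closer reference, and repeat the benchmark to learn whether either helps. Where it stays low, we will audit the truth set, dosage calls and indel artifacts. Any aligner gap that persists after filtering will prompt a review of settings and truth-set bias, after which we will select the production aligner.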